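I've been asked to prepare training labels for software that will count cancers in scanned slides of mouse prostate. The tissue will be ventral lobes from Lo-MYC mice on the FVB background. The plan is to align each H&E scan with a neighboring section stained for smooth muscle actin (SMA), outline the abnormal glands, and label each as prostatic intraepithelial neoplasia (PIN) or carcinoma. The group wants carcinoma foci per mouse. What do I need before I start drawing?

The easy rule would be to label any gland without its SMA ring as carcinoma. But cribriform PIN in these mice often loses nearly all that ring without visible invasion, and usually retains some basal cells. Scanning changes none of this, so I could be training the software to overcount cancer. My labels must depend above all on whether epithelium enters stroma.

I'll order three adjacent sections: H&E, SMA with clone 1A4 at 1:1000, and keratin 5 for basal cells. Benign glands will be my positive controls, and I'll keep tissue for deeper cuts.

The SMA image will show me which borders to examine. At each, I'll zoom in to look for stromal extension and for flattened basal cells, which are easy to overlook. Then I'll assign one of three labels.

- Cells bridging the lumen without entering stroma are cribriform PIN, however little muscle remains. I'll annotate complete SMA gaps too.
- Small buds or nests entering stroma through an SMA-free stretch are apparent microinvasion, even with basal cells present. I mustn't demand striking atypia, since these foci are less atypical than PIN.
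- Infiltrating glands without basal cells, confirmed on a deeper section, are unequivocal carcinoma. Most microinvasive lesions won't qualify.

Could I merge the middle label into one of the others? That would mean taking a side on an unsettled question. Muscle may thin before invasion, with basal cells vanishing only at frank invasion. Alternatively, a complete gap may mark invasion already starting, with basal cells left from the parent gland. In that case, insisting on basal loss would miss early cancer.

This scheme hasn't been shown to be more accurate, but its counts are usable under either reading. I'll request the keratin 5 slides and have the software report apparent microinvasion and unequivocal carcinoma separately.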